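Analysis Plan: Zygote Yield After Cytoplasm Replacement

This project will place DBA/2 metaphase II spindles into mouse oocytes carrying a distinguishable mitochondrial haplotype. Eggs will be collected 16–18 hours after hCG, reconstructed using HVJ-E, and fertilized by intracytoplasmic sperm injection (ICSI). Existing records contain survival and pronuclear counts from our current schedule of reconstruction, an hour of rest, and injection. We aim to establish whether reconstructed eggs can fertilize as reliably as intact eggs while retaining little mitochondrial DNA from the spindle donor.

The primary comparison will be the order of injection and transfer. Manipulation can activate eggs despite the use of HVJ-E, allowing anaphase to begin during a rest without sperm. Our current schedule could therefore understate what reconstructed eggs can achieve.

Because support for reversing the order comes from one laboratory and results elsewhere are mixed, we will test it here. Within each session, age-matched eggs will be randomized to injection first, transfer first, or ICSI alone. About 80 per arm should reveal a gap approaching twenty percentage points.

The injection-first arm will proceed in small, uninterrupted batches.

1. We will inject intact recipients at a site clear of the spindle.
2. Recipients will immediately enter 2.5 µM cytochalasin B for 5–10 minutes.
3. Recipient spindles will be removed with a pipette of 15 µm inner diameter, and donor spindles with one of 12 µm.
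4. Donor karyoplasts will be trimmed in a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium. Cytoplasm will be pushed out and swung off each side without rupturing the membrane.
5. Half of each karyoplast will promptly contact HVJ-E for 40–60 seconds. The karyoplast will then be inserted under the zona and pressed against the recipient for 3–5 minutes.
6. Fused eggs will be washed thoroughly before culture so that residual drug does not block polar body extrusion.

The primary outcome will be zygotes with two pronuclei and a second polar body divided by reconstructed oocytes, or by injected oocytes for controls. We will report differences with confidence intervals, accounting for session.

Additional eggs, including transfer-first eggs fixed just before ICSI, will be stained for tubulin and DNA. Anaphase at that point will indicate premature activation. Digital PCR will give carryover as spindle-donor mitochondrial copies divided by total copies. Conclusions will apply only to mice.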